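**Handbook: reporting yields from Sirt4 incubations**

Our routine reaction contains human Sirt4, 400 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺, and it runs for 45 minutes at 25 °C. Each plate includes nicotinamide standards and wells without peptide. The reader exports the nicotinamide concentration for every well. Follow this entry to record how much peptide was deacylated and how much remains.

1. **Pair the plate assay with a peptide measurement.** HMG peptide induces NAD⁺ hydrolysis that releases nicotinamide and leaves the lysine modified. Peptide-free wells miss this, so even blanked readings can exaggerate yield about two and a half times.
2. **Withdraw aliquots at 0 and 45 minutes.** Mix each with one volume of 0.5% trifluoroacetic acid to stop the enzyme, so that both measurements cover the same period.
3. **Quantify both peptide forms by reverse-phase HPLC with standards.** Merely seeing a product peak does not establish the stoichiometry. Substrate lost should equal product gained.
4. **Divide product by blanked nicotinamide to obtain f.** This is the productive share of turnover.
5. **Run the acetyl counterpart alongside.** It should give about 1, so a low value is a reason to inspect standards and recovery.
6. **Record yield as f × blanked nicotinamide.** Subtract this from 400 µM to find what remains.
7. **Flag uncalibrated results as estimates.** You may use 0.4 temporarily, but it rests on limited evidence and can vary with sequence and conditions.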